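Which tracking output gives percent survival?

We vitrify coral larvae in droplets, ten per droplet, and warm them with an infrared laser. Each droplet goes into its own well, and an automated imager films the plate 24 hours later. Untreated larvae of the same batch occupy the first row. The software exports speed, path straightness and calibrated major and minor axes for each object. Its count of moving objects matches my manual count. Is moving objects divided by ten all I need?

Best answer: You need the axis columns too. Larvae can apparently fracture during vitrification and warming, leaving pieces with an ordinary outline and ordinary swimming. Both you and the software would count those. Six tracks could be six survivors, or three pieces from each of two larvae while the other eight died.

Filter for forward travel, then inspect the images and discard misshapen objects. For everything remaining, add a volume column equal to (π/6) × major² × minor, using full axis lengths. Do likewise for the first row, pooling wells to reach about 100 objects per group. Overlay the histograms and divide the treated median by the control median.

Report that ratio next to your percentage. If volumes have dropped substantially, the percentage is a ceiling on whole-larva survival. Add a cryoprotectant-only row to see how much of the drop occurs without cooling.

The evidence for this is thin and comes from meshes, so let your own measurements show whether laser-warmed droplets are affected. A minimum-size filter won't cleanly fix it, because intact larvae vary widely in volume.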